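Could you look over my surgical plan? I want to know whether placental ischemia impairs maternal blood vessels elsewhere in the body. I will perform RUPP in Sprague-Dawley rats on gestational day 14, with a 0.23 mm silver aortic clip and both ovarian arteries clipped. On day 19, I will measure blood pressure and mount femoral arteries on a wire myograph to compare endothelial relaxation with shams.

Your femoral arteries lie downstream of the aortic clip. At placement, that clip cuts aortic flow by about 85%, far beyond the 35–40% associated with RUPP. Poor relaxation could therefore reflect the vessel's own loss of flow, and you could not attribute it to the placenta.

Leave the aorta unclipped. On day 14, place clips with 0.10 mm gaps on both uterine arteries and both ovarian arteries. Give shams the same dissection, with clips on fat. This operation preserves aortic flow and raises blood pressure about as much as conventional RUPP. Measure pressure and collect the femoral arteries on day 19 as planned.

The uterus is spared nothing, so expect litters to shrink by more than half. Neither operation guarantees proteinuria or small fetuses, so measure those if you intend to claim them.

A gap of about 0.43 mm is the experience-based starting point for people who need an acute 35–40% aortic reduction, but it would still restrict your test vessels. Use the four-artery procedure for this project.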